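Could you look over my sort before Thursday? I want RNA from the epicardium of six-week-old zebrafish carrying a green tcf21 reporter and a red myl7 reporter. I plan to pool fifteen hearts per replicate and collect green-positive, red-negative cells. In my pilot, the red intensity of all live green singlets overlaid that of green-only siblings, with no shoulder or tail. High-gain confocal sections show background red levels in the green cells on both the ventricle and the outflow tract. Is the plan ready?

Yes, go ahead with that gate. Excluding red causes trouble when real epicardial cells carry some myocardial reporter signal. That happens in four-day larvae with tcf21:NLS-EGFP and myl7:mCherry-CAAX, where part of the ventricular epicardium is faintly red, and rejecting it probably tilts the sample toward the outflow tract. Your green singlets match the green-only control, and your sections agree in both regions, so you have no such population to lose.

On Thursday, run nonfluorescent and single-color hearts first to set compensation and thresholds. Remove debris, dead cells and aggregates, then place the red cutoff just above the green-only distribution. Collect green-positive, red-negative events as epicardium, and take a tube of red-positive, green-negative cardiomyocytes for reference. Hold the digestion time and instrument settings constant across replicates.

Before making libraries, confirm that the epicardial RNA is enriched for postnb, wt1a and aldh1a2 and has much less sarcomeric transcript than the reference. You can then sequence as planned, with the red cutoff serving as a useful guard against attached muscle cells.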